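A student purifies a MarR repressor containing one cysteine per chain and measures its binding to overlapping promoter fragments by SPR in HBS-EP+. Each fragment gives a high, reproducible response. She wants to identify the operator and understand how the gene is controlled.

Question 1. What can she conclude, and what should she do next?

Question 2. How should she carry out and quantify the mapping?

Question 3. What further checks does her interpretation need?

Answer 1. She cannot yet conclude that the protein coats the promoter or lacks sequence preference. Her buffer has no reductant, and a cysteine that cannot pair within a dimer may still link separate dimers. SPR measures mass, so multimers can swamp the specific signal. Before lowering the concentration, raising salt or adding competitor, she should pre-reduce the protein and rerun with fresh 1 mM DTT, holding everything else constant. If only a few fragments still bind, oxidation was probably concealing the site.

Answer 2. She should purify with 1 mM TCEP without counting on carryover. Both running and dilution buffers should contain 10 mM HEPES at pH 7.4, 150 mM NaCl, 3 mM EDTA, 0.05% Tween 20 and fresh 1 mM DTT. She should include an unrelated probe and inject 10, 100 and 1,000 nM protein. Occupancy at concentration C is C/(C + KD), so a low concentration alone could miss a weak site.

For one dimer per probe, Rmax = captured DNA response × (dimer mass/probe mass) × 0.78. Using reference-subtracted responses from late in each injection, she calculates %Rmax = 100 × response/Rmax. Values far above 100% suggest multimers or several sites. Truncating and aligning the positive fragments then defines the operator.

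Answer 3. Evidence for this effect is narrow, and multimers on the chip are an inference. She should examine reduced, untreated and peroxide-treated protein by mass photometry or nonreducing SDS-PAGE for larger species that reductant removes. If reduction has no effect, she should investigate electrostatic binding, aggregation and surface binding. Some MarR proteins release DNA when oxidized, so both states deserve testing.

Large signals from oxidized protein prove neither higher affinity nor redox control in cells. To test regulation, she should measure target transcripts after oxidant treatment and in a cysteine-to-serine mutant, bearing in mind that the substitution might itself weaken DNA binding.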